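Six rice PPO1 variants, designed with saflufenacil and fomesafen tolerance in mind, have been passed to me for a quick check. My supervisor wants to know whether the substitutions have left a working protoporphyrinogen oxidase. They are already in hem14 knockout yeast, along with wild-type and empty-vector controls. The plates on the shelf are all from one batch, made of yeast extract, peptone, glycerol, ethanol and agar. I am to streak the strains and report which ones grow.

These plates contain no herbicide, and the question is only whether the enzymes function. Separate pH values and doses far above the IC50 matter when an inhibitor must act inside yeast, where failed inhibition can pass for resistance. Nothing has to be inhibited here, so the shelf batch will do. I'll streak several transformants per variant and confirm that wild type grows while the empty vector doesn't. Any variant that grows has enough PPO activity to support yeast, and that is what I'll report.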